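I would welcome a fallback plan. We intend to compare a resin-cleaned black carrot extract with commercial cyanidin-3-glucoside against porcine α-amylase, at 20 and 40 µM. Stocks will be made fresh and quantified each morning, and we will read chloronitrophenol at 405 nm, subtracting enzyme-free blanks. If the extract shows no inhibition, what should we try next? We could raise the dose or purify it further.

People often blame degraded stocks, but yours will be fresh and measured daily.

Both your fallbacks keep the same arrangement, in which the detector sees the product only in the company of the test substance. If that company changes the product's response, a slow reaction can pass for a normal one. No blank lacking product can put that right.

Your extract could do this, because black carrot preparations can exaggerate chloronitrophenol release enough to obscure real inhibition. Enhanced absorbance caused by accompanying compounds is a plausible but unconfirmed explanation. You might wrongly dismiss the extract. HPLC isolates can behave the same way, and above about 50 µM the pigment overwhelms the signal, so neither fallback is dependable.

The masking is not seen consistently across labs, so check for it by changing the measurement before comparing potency. Put about 1 mM substrate in an isothermal titration calorimeter at 37 °C, alone or with either preparation at 100 µM. Inject enzyme once, to about 5 nM, and record until baseline returns. Look for weaker initial power, a later finish and similar total heat. Then repeat at 40 µM. If the extract inhibits there despite a null on the plate, report the calorimetric ranking.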